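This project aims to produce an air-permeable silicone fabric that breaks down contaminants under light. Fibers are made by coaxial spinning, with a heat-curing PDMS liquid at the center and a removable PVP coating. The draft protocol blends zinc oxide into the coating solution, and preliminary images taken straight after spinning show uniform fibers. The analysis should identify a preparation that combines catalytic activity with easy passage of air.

We will amend the protocol to cure particle-free fibers for 24 hours at 100 °C and rinse them three times with ethanol before introducing ZnO. Particles will then be grafted from isopropanol under 365 nm light at 5 mW/cm² for two hours. The order matters because ZnO in the coating around uncured silicone can leave an almost impermeable film after washing, even with only about 1 wt% retained. Early images will not count toward acceptance, since the coating supports the fibers. Airflow and fusion in fully washed samples will decide which preparations advance.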